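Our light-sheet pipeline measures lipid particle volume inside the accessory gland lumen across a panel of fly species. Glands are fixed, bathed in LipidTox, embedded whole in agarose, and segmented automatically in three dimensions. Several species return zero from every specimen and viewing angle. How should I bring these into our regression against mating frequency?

Enter those zeros as missing values. Light-sheet imaging only detects particles that dye has reached, and some species' gland walls can keep it out however many specimens or angles you record.

Before embedding new glands, puncture and stain them, including a positive species as a handling control. Verify that contents remain and inspect near the puncture. Newly stained particles indicate that the original zero reflected access. Restore a zero only when opened glands are negative with both LipidTox and a chemically distinct dye, and differential interference contrast microscopy finds no corresponding particles.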